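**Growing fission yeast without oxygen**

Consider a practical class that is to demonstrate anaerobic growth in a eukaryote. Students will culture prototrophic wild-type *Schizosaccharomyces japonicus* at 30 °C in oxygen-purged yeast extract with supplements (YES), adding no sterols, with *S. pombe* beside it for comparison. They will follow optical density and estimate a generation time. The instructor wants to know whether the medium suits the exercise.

The choice of medium needs special attention when this species is to be grown anaerobically in Edinburgh Minimal Medium (EMM). Some laboratories obtain rapid growth in it while others obtain none, a discrepancy that has yet to be explained. Anyone depending on that combination should test it locally first.

This class, however, is using YES, and nothing in the exercise calls for a defined composition. YES supports anaerobic growth of the wild type at 30 °C without added sterols. There is accordingly no reason to compare media or prepare a special recipe.

The ordinary procedure applies. Cells are grown overnight in air, precultured anaerobically in purged YES, and transferred to the students' flasks at the end of exponential phase. The passage matters because *S. pombe*, despite needing oxygen, divides a few times before stopping. Its continued growth would prompt a check for oxygen. The instructor should keep YES and have the students calculate generation time as ln 2 divided by the exponential-phase slope of ln optical density against time.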